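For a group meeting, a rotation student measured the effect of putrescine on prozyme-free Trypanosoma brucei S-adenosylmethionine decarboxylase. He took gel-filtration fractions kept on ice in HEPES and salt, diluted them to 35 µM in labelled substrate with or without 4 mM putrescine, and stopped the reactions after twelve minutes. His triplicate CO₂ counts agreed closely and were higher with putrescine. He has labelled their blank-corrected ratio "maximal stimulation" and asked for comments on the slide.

The counts show stimulation, but they do not justify the word "maximal". The protein had only twelve minutes of contact with putrescine, and its activation appears to take much longer. An abundant activator need not act quickly, and close triplicates cannot reveal a shortfall that they all share.

He should prepare two capped tubes of enzyme without substrate, one containing 4 mM putrescine and one containing matching buffer, and keep both at 37°C for two hours. He should then add a small amount of warm labelled substrate without lowering the putrescine concentration, close the vials immediately with their traps, and acidify within the linear range. The ratio of these blank-corrected rates belongs on the slide.

Support for this timing is limited to a reported observation that stimulation becomes maximal while basal activity is unaffected, and the reason for the delay is unproven. He can check his own fractions by sampling both tubes at intervals over three hours. The treated rate should level off while the untreated rate stays constant. Until then, he should regard his figure as a probable underestimate.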